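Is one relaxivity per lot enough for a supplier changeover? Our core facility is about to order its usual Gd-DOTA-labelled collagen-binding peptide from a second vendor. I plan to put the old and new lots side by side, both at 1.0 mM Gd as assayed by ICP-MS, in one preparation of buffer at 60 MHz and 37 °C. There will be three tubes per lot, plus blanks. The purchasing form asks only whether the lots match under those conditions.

Yes, one value per lot answers that question.

A single relaxivity becomes misleading when it has to stand for several concentrations. Some peptides with one gadolinium chelate show about twice the r1 at millimolar levels that they show at tens of micromolar, so a slope across that span exaggerates their dilute performance. Comparisons between different probe designs can also change with concentration.

You are comparing the same compound with both lots at an assayed 1.0 mM, and with buffer, field and temperature in common. Any concentration dependence of that compound applies equally to both, and cannot create a difference between matching lots.

Convert each T1, in seconds, to a rate. Subtract the mean blank rate and divide by 1.0 mM to get r1. Average the three tubes for each lot, and include the ICP-MS uncertainty when you assess the difference, since an error in Gd content passes directly into r1.

Write the conditions on the form, and accept the new lot if the two means agree within your facility's usual tolerance.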